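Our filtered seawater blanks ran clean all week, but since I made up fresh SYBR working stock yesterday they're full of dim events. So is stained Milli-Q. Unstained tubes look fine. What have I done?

Most likely the new working stock contains dye aggregates or particles from whatever you diluted it in. Stained Milli-Q shows the same events, so the seawater isn't to blame, and clean unstained tubes largely clear the instrument. SYBR can precipitate if the concentrate wasn't fully thawed and mixed, or if the DMSO has taken up water. The other candidates are a dilution slip that left it too strong, or bacteria or DNA in the diluent or tube.

Thaw the concentrate completely at room temperature in the dark, vortex it, and spin it for a few minutes at top speed. Pipette from the top into a new tube, making 100× stock from the 10,000× with fresh anhydrous DMSO or freshly 0.2 µm-filtered TE. Use it at 1× final, staining for 15 minutes in the dark.

Rinse the cytometer, then compare Milli-Q stained with yesterday's stock, the same stock after a hard spin, and the remake. If spinning helps, it was particles. If only the remake is clean, suspect the concentration or diluent. If all three are dirty, try another vial of concentrate.

Freeze the good stock in single-use aliquots at -20 °C. Don't raise the threshold to hide the events, because you'll lose dim bacteria too, and rerun anything stained with yesterday's batch if you have spare sample.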